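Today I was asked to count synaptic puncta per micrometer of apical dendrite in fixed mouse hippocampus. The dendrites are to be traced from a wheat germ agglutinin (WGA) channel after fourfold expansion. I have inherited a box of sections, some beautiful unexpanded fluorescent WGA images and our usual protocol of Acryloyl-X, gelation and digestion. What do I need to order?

My counts need continuous outlines, and those images promise nothing. Acryloyl-X needs amines, so lysine-poor WGA may largely wash out while my antibodies stay.

I'll order biotinylated WGA, stain overnight, wash, and bind acrylamide-modified streptavidin before anchoring and gelling. Its own anchors will hold the pattern. Once digestion is finished and the protease rinsed away, I'll add a biotin-coupled fluorophore, wash and expand.

Other groups have had uneven results, so before counting anything I'll confirm that shafts are traceable, with direct-WGA and no-WGA sections alongside.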